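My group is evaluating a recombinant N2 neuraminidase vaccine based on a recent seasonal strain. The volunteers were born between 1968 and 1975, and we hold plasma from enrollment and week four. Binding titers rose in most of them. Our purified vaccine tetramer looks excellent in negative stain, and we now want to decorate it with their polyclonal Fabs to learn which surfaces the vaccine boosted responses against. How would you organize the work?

Start by making more tetramers. These volunteers probably met N2 in childhood and repeatedly afterward. Your vaccine may reactivate their memory cells through many weak contacts at once, producing antibodies whose isolated Fabs slip off the vaccine protein during purification. An older N2 may retain them and reveal a boost you would otherwise overlook. Adding more Fab will not help once the column has removed the excess.

First, express recombinant N2 from a 1970s seasonal strain and another from the 1990s. Check that both form intact tetramers.

Second, set up six reactions per volunteer, with enrollment and week four Fabs on each of the three proteins. Never pool the proteins, which you could not distinguish in stain. Keep every enrollment reaction, since these people may already have plenty of antibody to old N2.

Third, borrow the hemagglutinin conditions as a starting point. Use about 500 µg of Fab/Fc digest per 10 µg of antigen for 16–20 hours at room temperature. Follow with size exclusion and immediate staining near 20 µg/mL, timing all samples alike.

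Fourth, gather 100,000–400,000 particles per reaction. Estimate occupancy from views that show the Fabs clearly, and classify in three dimensions to split nearby footprints.

Fifth, compare visits on each protein and take all sites that rose on any of them. Affinity affects these counts, so they are not titers, and a blank surface means only that nothing was detected.

Finally, test sites unique to older N2 by competition using both plasma samples. Where feasible, obtain a matching monoclonal and compare its Fab kinetics on old and vaccine N2. Weak but measurable vaccine binding favors recall. You can image it after an hour with a threefold molar Fab excess, skipping size exclusion.

This reasoning rests on very little direct evidence, all from hemagglutinin. Run a few volunteers first to see which older proteins add sites.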